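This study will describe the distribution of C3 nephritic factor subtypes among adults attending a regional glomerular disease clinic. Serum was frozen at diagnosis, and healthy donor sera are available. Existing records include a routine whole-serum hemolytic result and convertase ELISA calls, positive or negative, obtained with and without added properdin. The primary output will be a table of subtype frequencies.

Subtype will be defined by function. Recorded calls will not be used, because properdin-inhibited antibodies appear negative in whole serum and often appear independent by ELISA.

All patients, including previous negatives, will undergo two-step rabbit erythrocyte time courses with properdin active and blocked, using 1:1 mixtures with normal serum and C5 blockade during assembly. For each condition, we will average lysis at two times after controls reach background and divide by the same-run pool value. Cutoffs will equal the donor mean ratio plus three standard deviations, after outlier review.

Patients positive in both conditions will be classed as independent, those positive only with active properdin as dependent, and those positive only with blocked properdin as inhibited. Purified immunoglobulin in normal and depleted serum will provide confirmation.

As a secondary analysis, binding at 0, 0.5, 1, 2, 4, 8 and 16 µg/mL properdin will be corrected for C3b-only signal, normalized to zero properdin, and fitted with three-parameter logistic curves. Because thresholds are unvalidated, half-inhibitory concentrations and confidence intervals will be compared with locally typed references. Function will decide ambiguous cases.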